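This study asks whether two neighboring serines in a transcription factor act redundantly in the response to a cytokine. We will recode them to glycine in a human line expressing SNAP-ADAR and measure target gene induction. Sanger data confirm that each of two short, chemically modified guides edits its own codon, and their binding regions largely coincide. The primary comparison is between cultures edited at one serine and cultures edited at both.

We will produce the double-edit condition by co-transfecting both existing guides at their validated doses. These guides appear to dissociate after editing, so staggering is probably unnecessary and would confound the comparison with timing. Because supporting evidence is sparse, we will compare G/(A+G) at each site with single-edit cultures, dose-matched using a non-overlapping, enzyme-recruiting guide. Only a loss specific to the overlapping pair will prompt staggering or redesign. Before interpreting any remaining gene induction, we will sequence individual amplicons to measure the doubly edited fraction.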